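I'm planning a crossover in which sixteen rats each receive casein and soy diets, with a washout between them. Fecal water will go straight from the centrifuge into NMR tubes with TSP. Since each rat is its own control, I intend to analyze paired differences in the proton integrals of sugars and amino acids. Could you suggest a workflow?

Your supernatant goes into the tube unfiltered, and pairing won't protect you from what that leaves in the spectrum. Rat fecal water prepared this way has broad background intensity, mainly from 1 to 5 ppm. It varies by sample, so don't expect it to cancel between two collections from one animal. Any change in it will enter your paired differences, with weak signals most affected.

1. Prepare a 3 kDa filter for every collection. Flush out glycerol by spinning through 500 μL water ten times, at 14,000 × g for 5 minutes apiece.
2. Add 350 μL fecal water and centrifuge at 4 °C for 30 minutes at 14,000 × g. This largely clears the background, presumably by holding back macromolecules.
3. If you will quote absolute concentrations, spike some aliquots ahead of filtration to estimate possible losses.

Skipping filtration also means that roughly half your samples can be expected to miss a 1 Hz TSP linewidth limit. Filter both periods identically, then do your paired analysis.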